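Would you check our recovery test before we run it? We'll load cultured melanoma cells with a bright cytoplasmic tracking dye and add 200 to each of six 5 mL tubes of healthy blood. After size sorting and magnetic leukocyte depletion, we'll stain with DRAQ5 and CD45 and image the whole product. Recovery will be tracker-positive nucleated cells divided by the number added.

With a DNA dye following negative selection, I always consider whether pieces of cells might be counted as whole ones. Things without a surface slip past depletion and then show up unlabelled. Your product may well contain many bare nuclei, which can exceed every other background class, erythroblasts included. Anyone describing that background would need to score them with concanavalin A and lineage markers.

They can distort a result only if unlabelled events enter the calculation, though. Your numerator requires a dye loaded before the cells met the blood, and your denominator is the 200 cells you added. Blood-derived nuclei contribute to neither, and a spiked cell that loses its cytoplasm is properly counted as a cell not recovered.

Run it as written, and report recovery for each tube.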